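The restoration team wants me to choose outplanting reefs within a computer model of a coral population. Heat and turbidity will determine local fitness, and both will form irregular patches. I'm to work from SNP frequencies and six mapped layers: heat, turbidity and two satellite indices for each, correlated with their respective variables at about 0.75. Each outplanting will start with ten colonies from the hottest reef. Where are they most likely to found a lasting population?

Four of my six layers are proxies for two drivers that are also in the set. In patchy simulated landscapes, fitting such a mixture jointly can strip geometric genomic offset of roughly a third of its explanatory power for establishment. I should anticipate that in this reef model.

So I'll run six latent factor mixed models, one per standardized layer, using all L SNPs with minor allele frequency over 1% and a factor count chosen from genetic principal components. Joining the six coefficient columns gives B. Each reef scores dᵀBᵀBd/L, with d its standardized differences from the donor reef.

Why does joint fitting hurt? The loss enters during coefficient estimation, but the mechanism is unsettled. The model might share effects erratically between heat and its indices. It might also credit the wrong layer with complex allele patterns or residual population structure. Neither possibility changes my plan, since the benefit in simulations holds whichever explanation is right. Whether living corals would benefit remains an open matter. For the model, I'll use the six separate fits and pick the lowest-scoring reefs.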